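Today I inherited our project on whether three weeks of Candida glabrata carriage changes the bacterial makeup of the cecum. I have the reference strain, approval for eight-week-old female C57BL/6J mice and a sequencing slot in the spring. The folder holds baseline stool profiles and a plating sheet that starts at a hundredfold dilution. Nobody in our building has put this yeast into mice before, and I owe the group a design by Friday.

The bacteria are my readout, so boosting the yeast with antibiotics would spoil the measurement. I need to learn whether untreated mice here will carry it at all. They can hold around 10³ CFU/g in the cecum for three weeks, but only one facility supports that. In other hands, similar inocula can vanish in under a week, and the difference is unexplained.

Before committing to sequencing, I'll give several cages of acclimated mice a single 10⁸-cell gavage, keeping them on chow and plain water. Saline controls get their own cages. I'll culture stool on day 1 and about twice weekly, then cecum on day 21, using chromogenic Candida agar.

That plating sheet must change. With 50 mg in 1 mL, a burden of 10³ CFU/g puts just five colonies on a 0.1 mL undiluted plate. A hundredfold dilution would usually show nothing. I'll spread several undiluted plates and record the fraction positive beside log CFU/g.

I'll go ahead if most mice plateau through day 21 and controls remain negative. Otherwise I'll check inoculum viability and my detection limit, knowing the loss may be real.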